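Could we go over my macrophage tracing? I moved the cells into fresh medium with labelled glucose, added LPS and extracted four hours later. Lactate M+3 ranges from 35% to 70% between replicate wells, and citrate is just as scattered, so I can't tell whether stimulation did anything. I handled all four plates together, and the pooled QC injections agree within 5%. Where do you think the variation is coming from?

My best bet is uneven carryover of old medium at the switch. It contains unlabelled glucose and plenty of lactate, which exchanges rapidly with pyruvate and so dilutes citrate labelling too. Draining four plates together makes uneven leftovers easy, and your tight QCs largely clear the instrument.

Next is variation at harvest. Leftover medium adds extracellular lactate, while slow washing lets labelling change as plates wait. Less likely is uneven cell density, which changes how quickly new lactate outweighs the unlabelled lactate from serum.

Check your existing data first. Assuming uniformly labelled glucose, scattered glucose M+6 or 3-phosphoglycerate M+3 points to tracer dilution. If those are steady but lactate and citrate M+2 move together, suspect unlabelled lactate. Plot enrichment by plate and harvest order too, since a trend implicates timing.

Next time, handle one plate at a time. Tilt, aspirate completely, rinse once with warm tracer medium, then add the final volume, using dialysed serum. Stagger the starts so each plate gets exactly four hours, and put controls and LPS on every plate. Rinse for a few seconds in cold saline and quench immediately with cold 80% methanol.

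Save medium from each well at the start and end. The first sample reveals carryover, and the pair gives you lactate secretion, which can show an LPS response even when fractional labelling has plateaued.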